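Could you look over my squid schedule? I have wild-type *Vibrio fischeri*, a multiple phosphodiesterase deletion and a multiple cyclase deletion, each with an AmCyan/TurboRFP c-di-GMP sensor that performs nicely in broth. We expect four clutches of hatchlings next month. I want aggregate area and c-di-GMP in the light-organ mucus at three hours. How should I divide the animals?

Divide each clutch among six groups: your three sensor strains, and the same backgrounds carrying only constitutive GFP. Your phosphodiesterase mutant should induce the sensor most, which can turn large aggregates into small, loose groups despite good performance in broth. That would invalidate its size and its sensor reading together.

1. Match doses and image everything at three hours.
2. Favor the GFP groups, since size differences may be marginal even with roughly a hundred squid each. Use only these for reported areas and counts, keeping zeros.
3. Compare area, number and compactness across the two labels for each background, starting with the phosphodiesterase mutant.
4. If they match, draw outlines in AmCyan and calculate (TurboRFP − background)/(AmCyan − background).
5. If they differ, let a constitutive mCherry version identify the outlier. State that host c-di-GMP could not be measured reliably, and present broth and inoculation-seawater readings as indirect support.

To test dependence on c-di-GMP, look for rescue by a heterologous phosphodiesterase against an empty vector. Evidence for sensor interference is limited, with no known threshold, so check all three backgrounds.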